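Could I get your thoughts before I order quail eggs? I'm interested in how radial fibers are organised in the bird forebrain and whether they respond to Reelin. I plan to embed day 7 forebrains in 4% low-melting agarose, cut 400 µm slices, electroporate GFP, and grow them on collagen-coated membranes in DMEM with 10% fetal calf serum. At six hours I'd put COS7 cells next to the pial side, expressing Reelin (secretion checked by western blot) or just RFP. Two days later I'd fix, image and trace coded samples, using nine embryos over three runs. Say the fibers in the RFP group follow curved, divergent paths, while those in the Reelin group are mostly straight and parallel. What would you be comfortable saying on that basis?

My first question is whether the curved fibers could be a product of slicing and culture. Cutting can sever fibers or disturb their pial attachments, and tissue distorts over two days. But both groups share that treatment, so damage would have to fall consistently on the RFP slices to create this contrast. With comparable regions and section planes across nine embryos, I think that unlikely. Curved trajectories also fit the anatomy of the avian pallium, although I would look at freshly fixed tissue before describing their exact native geometry.

I also wonder whether the COS7 cells could straighten fibers by pressing on the tissue or releasing other factors. The RFP cells supply the same contact and background secretions, so that would require a substantial, systematic difference in aggregate size or placement, which nothing here suggests. The western blot shows secretion rather than activity, but that would matter mainly if nothing happened.

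I would be comfortable saying that radial fibers in cultured embryonic quail forebrain follow curved, divergent paths under control conditions, and that a pial source of Reelin is sufficient to make them straighter and more parallel. I would leave open whether Reelin acts directly on radial glia or through neighbouring neurons, and whether existing fibers straighten or new growth is redirected. Whether endogenous Reelin is required in the embryo would need a loss-of-function experiment. For asking whether these fibers respond to Reelin, the design is sound, and I would order the eggs.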